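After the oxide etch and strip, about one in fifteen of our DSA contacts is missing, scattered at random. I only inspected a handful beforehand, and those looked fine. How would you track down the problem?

My best bet is residual polystyrene beneath some holes, blocking the oxide etch. It is invisible from above, and a handful of inspections would easily miss one failure in fifteen.

1. Image several hundred contacts after PMMA removal, then the same sites after etching. Absent domains indicate an assembly problem, so compare their guide sizes with good ones and adjust size, fill or anneal.
2. If they all looked open, extend the oxygen breakthrough by 20, 40 and 60%. Recovery points to residue, but watch diameter growth. With PS-wetting walls, a PMMA-wetting floor collects PMMA with polystyrene above it, sometimes tens of nanometers thick, so set the final time from a cross section.
3. Otherwise, check PMMA removal, then cross-section the failures. Partly etched oxide suggests etch stop, calling for more overetch or leaner chemistry.

If the holes widen too much before clearing, try making the guide floor more neutral with a random copolymer brush. Verify the wetting on your oxide, which can stay PMMA-wetting even with a styrene-rich brush.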